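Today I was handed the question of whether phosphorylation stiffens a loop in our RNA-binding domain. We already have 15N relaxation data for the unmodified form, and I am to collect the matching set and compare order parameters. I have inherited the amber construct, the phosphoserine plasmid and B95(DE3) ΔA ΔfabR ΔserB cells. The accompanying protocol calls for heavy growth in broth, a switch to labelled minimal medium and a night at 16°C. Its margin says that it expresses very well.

My comparison only means something if the peaks I fit belong to phosphorylated molecules. Good expression cannot tell me that. These cells have no RF1 to terminate failed attempts, so near-cognate tRNAs finish the chain with something like glutamine. Under the inherited protocol, that could be most of my sample. I might assign the strongest loop peaks, measure a substitution mutant and conclude that phosphate does nothing.

So the culture has to change first. I'll put a non-inducing starter straight into complete 15N medium at a hundredfold dilution, induce near an OD600 of 0.7 and keep it at 37°C.

I can't assume that my site behaves like a reporter's, so I'll rehearse without isotope at 25, 30 and 37°C. Our unmodified domain can be the Phos-tag control, and I'll score shifted signal over shifted plus unshifted, hoping for at least four fifths. The labelled sample gets that gel and a mass spectrum before any magnet time.

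If the domain only folds in the cold, I'll consider an RF1-containing ΔserB host, provided I can remove the truncated chains.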